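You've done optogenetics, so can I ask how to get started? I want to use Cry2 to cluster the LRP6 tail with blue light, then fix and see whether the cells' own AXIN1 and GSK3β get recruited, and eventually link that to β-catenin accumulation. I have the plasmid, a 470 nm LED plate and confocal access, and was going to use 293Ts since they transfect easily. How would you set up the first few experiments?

I'd use 293Ts to check that the construct signals, but do the imaging in RPE-1 or U2OS. The 293 family expresses adenoviral E1B-55K, which can gather endogenous AXIN1 and APC into a perinuclear body that could look like recruitment even in the dark. Its prominence may vary between cultures, so if you image 293Ts, co-stain AXIN1 and E1B-55K in dark and lit wells and score E1B-associated bodies separately.

- Establish clustering first. Assuming your Cry2-LRP6 tail carries mCherry, transfect 50, 150 and 400 ng per well in glass-bottom 24-well plates. Image the next day with brief 488 nm pulses, and choose an expression level that is diffuse in the dark and clusters within minutes.
- Calibrate the plate next. Start around 1 to 5 mW/cm² at the cells, with 1 second on every 10 seconds, and check that the medium stays at 37°C. Cry2 takes minutes to relax, so pulses suffice.
- Test recruitment after 0, 5, 15, 30 and 60 minutes of light. Fix immediately in 4% PFA for 15 minutes, permeabilize in 0.1% Triton, and stain AXIN1 and GSK3β in separate wells. Phospho-LRP6 (Ser1490) helps show that clusters are active.
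- Measure β-catenin after 1, 3 and 6 hours, using nuclear intensity or a cytosolic blot because the junctional pool masks changes. TOPFlash after about 16 hours is the easy functional check in 293Ts. E1B-55K may affect the size of that response, so link recruitment to β-catenin in your imaging line.

Include a matched dark plate, illuminated Cry2-mCherry without the tail, and Wnt3a (100 to 200 ng/mL) or CHIR99021 (5 µM) as a β-catenin positive control. Later, a tail with its five phosphorylation motifs mutated makes a strong specificity control.

Segment clusters on mCherry alone and measure antibody enrichment over nearby cytoplasm, comparing cells with similar expression across three experiments. Endogenous AXIN1 is scarce, so validate the antibody by knockdown and check bleed-through with no-primary wells. If it is too faint, try proximity ligation or a knock-in tag.

Room light and brightfield can activate Cry2, so wrap plates in foil after transfection, fix dark controls under red light, and find cells using 561 nm.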